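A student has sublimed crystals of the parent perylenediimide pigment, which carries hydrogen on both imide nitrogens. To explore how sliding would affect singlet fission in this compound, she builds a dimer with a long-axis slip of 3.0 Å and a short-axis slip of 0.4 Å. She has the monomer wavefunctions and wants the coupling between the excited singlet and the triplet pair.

Most people would use the hydrogen-terminated dimer directly, and here that is right. Coupling arises between neighbours, so side chains lying over a partner's core can alter it up to about twofold. At these slips, alkylated dyes therefore need at least ethyl caps. This pigment has no chains to lose.

Proceed normally, mixing both charge-transfer configurations separately into the singlet (i) and triplet pair (f). Correcting their Hamiltonian elements H for overlap S gives V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). Evaluate it for both exciton combinations.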